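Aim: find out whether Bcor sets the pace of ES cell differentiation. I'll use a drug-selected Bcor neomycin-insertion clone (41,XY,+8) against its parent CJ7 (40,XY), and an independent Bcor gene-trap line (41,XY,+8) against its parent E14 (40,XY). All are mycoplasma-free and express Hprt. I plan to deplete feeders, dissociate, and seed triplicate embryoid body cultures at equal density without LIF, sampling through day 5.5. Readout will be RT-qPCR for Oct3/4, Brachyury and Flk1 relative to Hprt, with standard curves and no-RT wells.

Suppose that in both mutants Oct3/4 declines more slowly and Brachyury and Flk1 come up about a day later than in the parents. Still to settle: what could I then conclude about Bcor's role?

Two independent insertions giving the same delay would normally argue against changes picked up during selection and cloning. Here, though, both mutants carry an extra chromosome 8 and neither parent does, so Bcor disruption and trisomy travel together in both comparisons.

That coincidence is unsurprising, because trisomy 8 gives mouse ES cells a growth advantage. As a rough illustration, a 20% gain per passage takes a 1% subpopulation to half the culture in about 25 passages. Is it enough to mimic your result? You are setting one disrupted gene against roughly a thousand at 1.5-fold dosage, in cells selected for vigorous self-renewal. A day's lag is only about two cell cycles, well within what that could plausibly cause. Equal seeding would not remove it, and since Hprt is X-linked, the delay is unlikely to be a normalisation artefact.

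You could conclude that these two lines differentiate late, but not that Bcor is responsible. Before starting, obtain euploid mutants or make them in karyotyped parents. Alternatively, restore Bcor at near-normal levels in the existing clones, confirming that they remain trisomic, and include Bcor-intact +8 cells. Rescue despite the trisomy would implicate Bcor, while a similar delay in the +8 controls would point to the chromosome.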